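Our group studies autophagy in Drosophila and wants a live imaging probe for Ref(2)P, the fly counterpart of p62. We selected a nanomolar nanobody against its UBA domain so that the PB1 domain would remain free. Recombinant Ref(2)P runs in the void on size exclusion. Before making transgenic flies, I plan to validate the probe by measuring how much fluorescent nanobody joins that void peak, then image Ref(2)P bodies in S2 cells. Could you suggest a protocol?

Your readout assumes that Ref(2)P stays polymerized once the probe binds, and leaving PB1 free does not guarantee that. A UBA nanobody can shift human p62 out of the void to near an assembly-defective mutant. If yours acts similarly, a good binder would give little void fluorescence and could disperse the bodies you hope to image. The precedent is a single nanobody, with an unknown mechanism, so the fly protein needs a direct test.

1. Make a Ref(2)P PB1 mutant modeled on human K7A/D69A, choosing the residues by alignment, and verify that it leaves the void. Run it and the wild type separately. These are better landmarks than globular standards for a partly disordered protein.
2. Keep Ref(2)P constant and increase the probe from substoichiometric amounts to an excess over subunits, with free probe well above its dissociation constant. Run the probe alone too.
3. Record fluorescence and collect fractions all the way from the void through free probe. Look especially at the mutant's position and slightly earlier, allowing for the bound probe's size.
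4. Run gels across the profile. Ref(2)P lost from the void should reappear at full length if it has disassembled, whereas precipitation lowers recovery and proteolysis yields fragments. Matching the mutant does not prove that it is a monomer.
5. Count large particles by negative-stain electron microscopy, with and without probe, at equal Ref(2)P concentrations.
6. Stain Ref(2)P with an independent antibody in S2 cells with and without the probe, each with and without bafilomycin A1. Fewer bodies even under lysosomal blockade argues against accelerated turnover, although competition with ubiquitin could also explain it.

Make the flies if the probe binds while leaving particles and cellular bodies intact. If it shifts Ref(2)P toward the mutant and removes particles, screen other nanobodies, since even another UBA binder may preserve assembly.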